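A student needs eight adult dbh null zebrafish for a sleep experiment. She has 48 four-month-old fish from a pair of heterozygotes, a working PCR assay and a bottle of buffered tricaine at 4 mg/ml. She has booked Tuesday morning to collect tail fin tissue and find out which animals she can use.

**1. Most people would begin with the customary 0.16 mg/ml and reduce it if fish struggled. Why does that fail?**

That concentration often kills adult dbh−/− fish, so the warning would be the loss of her experimental animals. She expects only about twelve, and they look like their siblings, whose easy recoveries give false reassurance.

**2. What should she do on Tuesday?**

She should use 0.08 mg/ml for everyone, including the first fish, by adding 2 ml of stock to 98 ml of system water. Working singly, she waits for loss of equilibrium and no response to a gentle pinch, clips while breathing remains regular, and transfers the fish immediately to fresh water. She should expect a longer wait and leave the concentration alone, as intermediate doses have not been shown to be safe.

**3. How can she tell whether it worked?**

The dose rests on a single laboratory's experience, so she should recheck the fish later on Tuesday and on Wednesday, and genotype any casualties. Deaths clustered among homozygotes would implicate the procedure.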